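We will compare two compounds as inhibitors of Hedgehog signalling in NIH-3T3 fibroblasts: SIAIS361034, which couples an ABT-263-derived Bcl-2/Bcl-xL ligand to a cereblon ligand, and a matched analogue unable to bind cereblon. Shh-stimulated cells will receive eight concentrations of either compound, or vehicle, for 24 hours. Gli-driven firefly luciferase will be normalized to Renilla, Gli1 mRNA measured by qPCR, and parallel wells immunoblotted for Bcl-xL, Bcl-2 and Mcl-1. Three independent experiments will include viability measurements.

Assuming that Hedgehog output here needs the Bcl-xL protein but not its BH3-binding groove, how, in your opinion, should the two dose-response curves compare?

The cereblon ligand deserves a look, because thalidomide-like groups can recruit unintended proteins such as IKZF1, IKZF3, SALL4 or GSPT1 for degradation. The matched analogue would lose that activity along with Bcl-xL degradation, so it cannot by itself separate the two.

To change this comparison, however, an unintended target would have to be present, efficiently degraded and needed for Gli output. That is unlikely here. IKZF1 and IKZF3 are mainly haematopoietic, and SALL4 is mainly embryonic. NIH-3T3 cells also carry mouse cereblon, which recruits the classic thalidomide targets poorly while still supporting degradation by bifunctional compounds. A general loss of translation, as with GSPT1 depletion, would show in raw Renilla and viability. I would not expect this issue to alter the curves.

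The curves should separate clearly. SIAIS361034 uses the BH3-binding groove as a handle to bring Bcl-xL to cereblon, and the resulting degradation removes all of the protein's functions, including the one Hedgehog signalling needs. Normalized firefly activity and Gli1 mRNA should fall with dose, over roughly the concentrations at which Bcl-xL disappears from the blot. The depth of inhibition will depend on how much protein remains and how quickly it is lost during the 24 hours. Inhibition may weaken at the highest concentrations, where separate binding to Bcl-xL and cereblon competes with formation of the three-part complex.

The analogue will occupy the same groove but leave the protein in place. Since the groove is dispensable for Hedgehog output, its curve should stay near the Shh-plus-vehicle level at all non-toxic concentrations, with Bcl-xL undiminished. The Bcl-2 and Mcl-1 blots will show whether degradation is selective within the family.

I therefore expect dose-dependent inhibition from the degrader and an essentially flat line from the analogue, with no measurable IC50 for the latter.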